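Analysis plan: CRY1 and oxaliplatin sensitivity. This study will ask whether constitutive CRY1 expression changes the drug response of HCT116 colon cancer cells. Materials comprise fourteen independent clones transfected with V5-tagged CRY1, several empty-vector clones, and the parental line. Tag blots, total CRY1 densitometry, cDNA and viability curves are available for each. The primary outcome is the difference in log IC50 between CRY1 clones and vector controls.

Eligibility will be fixed with the viability data masked. Total CRY1 will not serve as an inclusion criterion at any stage, or as a measure of dose. By inhibiting CLOCK-BMAL1, the transgene reduces endogenous CRY1 and protective PER proteins, so abundance may fall below parental while repression strengthens. An abundance cutoff could exclude active clones and distort the drug comparison.

A clone will qualify if it has full-length tagged protein and reproducibly lower DBP mRNA, beyond the variation among control replicates. Expression will be calculated as 2^(−ΔΔCt), using a nonglycolytic reference and matched culture formats. Reduced endogenous CRY1, PER1 and PER2, with increased BMAL1, will provide supporting evidence.

Low total protein will prompt checks of CRY1 mRNA and epitope masking. It will be permitted but not required, because support for the decrease is limited and clonal variation could contribute. We will examine whether it recurs across our clones.

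We will then estimate the difference in mean log IC50 with a 95% confidence interval, treating each clone as one unit. Conclusions will refer to increased CRY1 activity.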